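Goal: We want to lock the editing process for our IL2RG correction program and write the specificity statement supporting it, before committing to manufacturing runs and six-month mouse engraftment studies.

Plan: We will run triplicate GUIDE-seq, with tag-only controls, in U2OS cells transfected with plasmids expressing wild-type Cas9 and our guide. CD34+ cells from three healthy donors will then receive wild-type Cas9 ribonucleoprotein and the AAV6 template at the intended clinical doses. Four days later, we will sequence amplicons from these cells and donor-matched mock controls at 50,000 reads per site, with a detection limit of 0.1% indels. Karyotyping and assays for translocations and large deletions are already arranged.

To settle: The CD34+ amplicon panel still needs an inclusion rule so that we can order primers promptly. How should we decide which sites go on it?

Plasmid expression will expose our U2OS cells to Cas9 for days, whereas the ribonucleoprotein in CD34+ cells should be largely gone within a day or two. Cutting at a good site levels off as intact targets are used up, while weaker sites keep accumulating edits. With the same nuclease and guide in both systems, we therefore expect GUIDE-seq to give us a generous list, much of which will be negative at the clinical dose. But does a generous list have to contain every site edited in CD34+ cells? GUIDE-seq sees a break only when it takes up a tag, so an infrequently cut site can escape all three replicates. Chromatin and repair also differ between an osteosarcoma line and blood progenitors, and longer exposure need not make up for that. A site could therefore be silent in U2OS yet edited in our product, and a panel drawn only from that screen would never show it.

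We need a second source of candidates that does not depend on those cells. We will search the genome for sites with a suitable PAM and up to three mismatches to the guide, and order those primers now. The panel will contain the IL2RG target, every GUIDE-seq hit above control background, and all the predicted sites, including those negative in U2OS. We will sequence it in all three donors and their mocks before locking the process. Our statement will explain how sites were chosen and cover only those tested, down to 0.1% indels.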